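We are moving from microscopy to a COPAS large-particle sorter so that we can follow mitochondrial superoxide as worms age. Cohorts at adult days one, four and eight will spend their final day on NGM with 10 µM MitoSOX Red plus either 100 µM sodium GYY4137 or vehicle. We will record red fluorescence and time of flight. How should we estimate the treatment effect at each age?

Change the final day's plates before collecting anything. GYY4137 can quench MitoSOX before worms take it up, creating an apparent benefit at every age. Counting more animals or normalizing to length cannot repair that.

Give the donor alone, wash three times in M9, and move both arms onto matching donor-free plates with 10 µM MitoSOX. Stain in darkness just long enough to distinguish vehicle worms clearly from unstained ones. After an hour on reagent-free seeded plates, sort at fixed gains and compare arms within each age. This workaround is unvalidated, so try one cohort first.

Support for the quenching is only qualitative, so also inspect worm-free plates containing vehicle or donor, each with and without dye. Read those four combinations in buffer with xanthine and xanthine oxidase, and compute (donor with dye − donor) / (vehicle with dye − vehicle). Values consistently under one indicate interference.

Include a brief pre-wash donor exposure to detect carryover, and measure membrane potential because it influences uptake. Verify any reduction with a mitochondrial redox reporter.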